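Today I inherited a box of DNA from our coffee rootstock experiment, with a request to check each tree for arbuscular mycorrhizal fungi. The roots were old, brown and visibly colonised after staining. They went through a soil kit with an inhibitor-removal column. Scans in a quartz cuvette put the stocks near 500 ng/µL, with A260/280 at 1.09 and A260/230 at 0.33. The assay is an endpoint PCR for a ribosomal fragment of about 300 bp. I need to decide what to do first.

The usual first move would be re-extraction, but those ratios cannot tell me whether Taq will work. UV-absorbing contaminants may be harmless after dilution, and a multicopy target needs little DNA. I expect these kit preps to amplify, although slightly cleaner-looking CTAB preps can fail. Even though the reading is probably inflated, I will dilute 25-fold to a nominal 20 ng/µL and use 2 µL per 25 µL reaction. Evidence for this is thin, so I will test several first. The expected band, beside a blank no-template control, means I keep the prep.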